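A membrane that retains most of a virus can still give a lethal permeate. When oyster homogenate containing ostreid herpesvirus (OsHV-1) is filtered through 750 kDa hollow fibres, about 5% of the viral genomes pass, and the material that passes kills susceptible oysters on injection despite the twentyfold lower dose. Be alert whenever you call a permeate virus-free because the virus should be too large for the pores. Your negative control could be infectious, or you could blame a soluble factor for deaths caused by virus.

Removing 95% is only a 1.3-log reduction, so a dose of millions of genomes still leaves around a hundred thousand or more. That may already be enough to saturate mortality. Virus possibly passes because cutoffs are nominal and pore sizes vary, although a small leak in an individual module could also explain it.

1. To concentrate this virus from clarified, 0.22 µm-filtered homogenate, a 500 kDa hollow-fibre module is workable, though not known to be better. A 750 kDa module already retains about 95% of the viral genomes, which is enough if you disinfect and discard the permeate and can afford the loss.

2. If you need a noninfectious permeate, check it before relying on it. Run about 10 ml of full-strength feed through the intended setup, restore the fractions to the starting volume, and compare feed, retentate and permeate by qPCR, calculating the remaining dose per animal. Inject susceptible oysters with 100 µl of permeate alongside feed and seawater controls, follow survival, and test survivors by qPCR.

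3. For clearance, the first setup to try is a 750 kDa module followed by a 500 kDa module. Material that has passed both carries at most a trace qPCR signal and does not kill injected oysters. In that arrangement the second module receives feed already depleted twentyfold, so a single 500 kDa pass of full-strength homogenate is not established as sufficient.

Lethal passage is known for one make of module and for injection into highly susceptible young oysters. With other viruses, modules, feed strengths, hosts or exposure routes, do not assume clearance, and run the same check with a suitable infectivity assay. If you only need the concentrated virus, choose the membrane by recovery. If your conclusion depends on a noninfectious permeate, treat it as infectious until your own assay shows otherwise.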